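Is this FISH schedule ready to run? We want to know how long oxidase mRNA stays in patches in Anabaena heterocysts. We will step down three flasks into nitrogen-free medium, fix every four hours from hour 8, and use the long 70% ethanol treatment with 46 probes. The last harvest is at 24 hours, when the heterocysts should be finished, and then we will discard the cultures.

**Best answer:** Look at your endpoint: it coincides with the completion of a wall around the thing you want to see. A method that works on exposed material can return nothing once that material is enclosed. Virologists know this from hepatitis E, where perfectly good antibodies fail to neutralize membrane-cloaked particles until detergent uncovers them.

The new heterocyst envelope probably does something similar to your probes. Your final slide would suggest that the patches disappear at maturity, and you would have poured away the cultures that could show otherwise.

Oddly, the blindness is temporary. With this treatment, Anabaena heterocysts label up to roughly 20 hours and are dark at 24, yet mature ones show patches again at 48.

So keep the flasks, and add harvests near 36 and 48 hours. The first is exploratory, as nobody has pinned down when signal returns. Before interpreting a dark slide, try a ribosomal RNA probe and measure the transcript independently. And don't dismiss late positives as a fresh crop of proheterocysts. Take brightfield and pigment images, count pale cells with thick envelopes as mature, and report what fraction of them label, since they may be an aging subset.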